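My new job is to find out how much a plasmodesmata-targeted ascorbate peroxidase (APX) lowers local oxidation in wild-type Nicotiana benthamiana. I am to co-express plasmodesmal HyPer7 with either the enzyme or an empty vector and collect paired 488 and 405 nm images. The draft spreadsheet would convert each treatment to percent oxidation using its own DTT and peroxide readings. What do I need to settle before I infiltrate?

The bottom of the scale is my main problem. With APX at plasmodesmata, 10 mM DTT raises the HyPer7 ratio, while the empty-vector tissue will show the normal fall. The spreadsheet would subtract an inflated minimum from only the APX samples, understating their oxidation and crediting the enzyme with an effect that comes partly from calibration. The top is unsuitable too, since APX suppresses the plasmodesmal peroxide response.

I will still pair water with DTT on matched leaves from several plants for both constructs, reading at three minutes, so that each response is on record. Those DTT values will stay out of the calculation.

APX without DTT would be the first alternative minimum to try, although it is not an established standard. Here it would be circular, because I would be defining the effect I want to measure as the zero point.

My question needs no minimum anyway. I will divide each water-treated F488/F405 ratio by the empty-vector water mean and report how far the APX plants fall below one.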